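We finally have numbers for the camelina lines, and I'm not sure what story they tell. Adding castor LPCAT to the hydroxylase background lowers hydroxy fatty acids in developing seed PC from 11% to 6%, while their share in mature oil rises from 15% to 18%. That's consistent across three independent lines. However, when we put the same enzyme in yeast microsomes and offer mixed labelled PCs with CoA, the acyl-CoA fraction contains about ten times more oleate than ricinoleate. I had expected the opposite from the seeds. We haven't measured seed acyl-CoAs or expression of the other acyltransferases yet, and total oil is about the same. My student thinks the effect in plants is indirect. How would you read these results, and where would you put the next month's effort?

I'd read the seed effect as real and the yeast ratio as probably misleading. Yeast thioesterases hydrolyse ricinoleoyl-CoA much faster than oleoyl-CoA, and BSA protects it poorly. Most ricinoleate removed from PC therefore ends up as free acid in the chloroform phase, so the acyl-CoA fraction can favour oleate even when the enzyme prefers ricinoleate.

Less hydroxy fatty acid in PC and more in an unchanged amount of oil suggests better transfer from PC to TAG. Your student could be right, but the yeast result doesn't establish it.

I'd spend the first two weeks testing that tenfold ratio. If you kept the chloroform phases, count their free fatty acids by TLC now. Then run a 2 to 30 minute time course with equimolar PCs, summing acyl-CoA and free acid for each acyl group, subtracting the empty vector and correcting for specific activity. Include a control with the CoA scavenger DTNB in excess over thiols, which should stop release if it runs through CoA rather than a phospholipase. Spike both acyl-CoAs into quenched microsomes to compare recovery, and into live vector microsomes to compare turnover.

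Meanwhile, freeze staged seeds from all three lines and the hydroxylase parent. Use the remaining fortnight for acyl-CoA profiles and qPCR of DGAT1, DGAT2, PDAT and the hydroxylase.

If the totals favour ricinoleate, direct removal is the simplest story. If the oleate bias survives and expression is unchanged, I'd favour faster exchange with downstream acyltransferases capturing ricinoleoyl-CoA, and test that next by labelling developing embryos. Raised DGAT or PDAT expression would support your student.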